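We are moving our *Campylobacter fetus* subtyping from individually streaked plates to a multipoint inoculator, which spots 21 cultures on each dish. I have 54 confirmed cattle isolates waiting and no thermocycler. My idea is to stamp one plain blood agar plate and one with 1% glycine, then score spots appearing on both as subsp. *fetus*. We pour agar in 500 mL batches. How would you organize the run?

Add more glycine levels to the stack, and reserve the name *fetus* for spots that grow above 1.1%. However the cells reach the agar, subsp. *venerealis* can cope with up to 1.1%, so your two-dish layout could pass a notifiable organism as *fetus*.

1. Weigh 0, 5.0, 5.5, 6.0, 6.5 and 7.5 g of glycine for six batches. Each must finish at 500 mL after the blood goes in, yielding 0, 1.0, 1.1, 1.2, 1.3 and 1.5%. Take particular care here, as half a gram shifts a batch by 0.1%.
2. Give three pins on every dish to genetically verified *fetus*, classical *venerealis* and biovar intermedius. That leaves 18 positions, so your collection fits into three sets.
3. Bring all suspensions to McFarland 1 and stamp two dishes per level for each set. Keep them microaerobic at 36–37°C for roughly 72 hours.
4. Confirm that every spot grew on plain agar and that *fetus* is the only control growing past 1.1%. If not, review the medium and inoculum and start again.
5. Log the top concentration at which each isolate shows unmistakable growth. Do not count a film of dried inoculum.
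6. Run selenite reduction and H2S in cysteine medium separately. A dish at 42.5°C would not be a dependable tiebreaker.

An isolate positive in both reactions is provisionally *fetus* if it passes 1.1% and intermedius if it does not. One that is negative in both and does not pass is provisionally classical *venerealis*. Retest disagreeing duplicates and all other profiles.

The cutoff rests on limited evidence, and I cannot offer these increments or pin inoculation as validated, so try the controls alone first. Include the tested levels in your reports, and send out all suspected *venerealis* and any breeding certification cases for genotyping.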